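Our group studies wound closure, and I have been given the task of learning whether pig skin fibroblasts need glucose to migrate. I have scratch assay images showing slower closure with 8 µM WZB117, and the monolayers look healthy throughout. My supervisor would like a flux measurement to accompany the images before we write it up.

Only healthy appearance justifies that 8 µM dose. In activated human CD4+ T cells, WZB117 can curb respiration from 1 µM but needs nearly 100 µM to eliminate glycolysis. Results elsewhere differ, so I must test fibroblasts myself.

I'll compare vehicle with 1–100 µM, tracking oxygen use for 25 minutes with glutamine and no glucose, where import blockade cannot explain losses. Then I'll read acidification after adding 1 g/L glucose. Unless some dose largely prevents that rise with respiration and viability intact, and perhaps none will, I'll rely on withdrawing and resupplying glucose.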